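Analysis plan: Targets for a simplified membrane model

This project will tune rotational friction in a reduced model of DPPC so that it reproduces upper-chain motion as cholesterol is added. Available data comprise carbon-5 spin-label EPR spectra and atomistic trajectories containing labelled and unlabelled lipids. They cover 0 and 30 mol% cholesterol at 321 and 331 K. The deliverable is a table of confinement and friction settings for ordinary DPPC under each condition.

We will first fit the host's order and correlation time separately in every condition, because all settings depend on those targets. The axis u will be the normalised cross product of the two C–H bonds at sn-2 carbon 5. We will average ⟨P2(u(0)·u(t))⟩ over lipids and time origins, require a visible plateau, and fit S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].

Confinement will be tuned to S, and friction will then be tuned to reproduce wτ1 + (1 − w)τ2. We anticipate that cholesterol will raise S substantially while leaving that time nearly steady. Tightening a cone without raising friction would then make the model relax too quickly. Imposing the nitroxide's roughly twofold slowdown would make it too sluggish.

The probe will be analysed likewise, using the cross product of its N–C bonds, and validated by comparing converged predicted spectra with experiment. No probe-to-host factor will be shared between compositions.

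Support for the anticipated pattern is narrow and varies between laboratories. We will therefore test host dynamics against NMR relaxation before releasing the table, and restrict its use to fluid bilayers.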